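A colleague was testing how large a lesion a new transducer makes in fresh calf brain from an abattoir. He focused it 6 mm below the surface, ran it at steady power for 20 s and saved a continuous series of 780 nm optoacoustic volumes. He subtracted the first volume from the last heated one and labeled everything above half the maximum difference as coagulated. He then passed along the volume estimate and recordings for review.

The estimate should be redone from the full time courses, because it assumes that the most damaged tissue gains the most signal. Warming does increase the signal, but coagulation makes brain scatter more strongly and probably shades the core. The center can rise, peak and decline with the power still on, while its surroundings level off above it. His mask may therefore select a warm rim and skip the lesion. The feature to detect is a break in the heating curve.

1. Take about 10 s of frames before heating, find each voxel's median B, and convert its signal S to (S − B)/B.
2. Remove voxels that decrease as soon as heating starts, which are probably limited-view artifacts. Retain those that climb before dropping.
3. Average the traces in nested shells about the focus, initially 0.25–0.5 mm thick. Use r = √(x² + y² + (z/h)²), with z along the beam and h the ratio of axial to lateral focal width.
4. Note when the central trace turns down, and report this as the likely onset.
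5. Fit A(1 − exp(−t/τ)) to every shell, stopping at switch-off because cooling also produces a decline. Call a shell lesioned if its rise is interrupted and R² is under 0.95. Require a rise above noise, since flat traces fit badly too.
6. Keep that criterion for this motionless sample. In living animals with motion, substitute a minimum time derivative below −5% per second, although support for that rule is very thin.
7. Calculate V = (4/3)πhr³ at the inner and outer radii of the outermost lesioned shell, and report both values.

The range is coarse and may fall a shell short. Light restricts the approach to depths of 1–2 cm, and vessels can distort the ellipsoid. Other groups have had mixed results, so he should confirm the downturn in calf brain, check that untreated regions stay flat and tune the thresholds against histology.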